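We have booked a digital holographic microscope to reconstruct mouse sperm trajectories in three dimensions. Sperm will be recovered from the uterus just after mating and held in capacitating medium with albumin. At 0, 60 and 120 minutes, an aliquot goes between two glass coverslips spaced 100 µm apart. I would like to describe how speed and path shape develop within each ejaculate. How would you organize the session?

I would spend the first session establishing a surface these cells will not adhere to. Albumin does not keep ejaculated mouse sperm off glass. Most fresh ones become anchored by the head, and a deep chamber still has walls. Adhesion declines with incubation but remains substantial at two hours, so your time course would mix changes in swimming with changes in anchoring. Reconstructing only the free cells would select a different subset each time.

Try dipping both coverslips, clean and warm, into molten 0.5–1% agarose in water. Drain and dry them, mount the films facing each other, then wet them with 37°C medium and remove the surplus.

The recipe needs testing on your material. Divide a time-zero ejaculate between treated and untreated chambers, and classify motile cells as free, briefly anchored or permanently anchored. You want no more than about a tenth anchored in total, with undiminished beating and usable holograms. Poly-HEMA is an alternative if an intact film fails.

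Then run the series with identical collection timing, measure paths without anchoring, and give the anchored percentage for every male and time point.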